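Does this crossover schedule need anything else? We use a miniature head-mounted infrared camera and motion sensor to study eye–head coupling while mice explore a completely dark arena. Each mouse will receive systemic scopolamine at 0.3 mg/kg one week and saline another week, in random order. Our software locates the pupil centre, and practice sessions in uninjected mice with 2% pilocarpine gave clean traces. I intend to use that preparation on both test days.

Best answer: Change the eye drops before you start. Your practice mice had working muscarinic receptors in the iris sphincter. Scopolamine will block those, so pilocarpine is likely to leave the pupil too large, wherever the camera is mounted. A stronger solution or carbachol would compete at the same site and raise the risk of systemic effects.

Work on the opposing muscle as well. Add brimonidine 0.2%/timolol 0.5% (Combigan), whose brimonidine cuts the noradrenaline release that drives the dilator. Use it with pilocarpine in both weeks and for any baseline. If you reserve it for scopolamine day, your crossover changes two things at once.

An unvalidated first attempt is 1–2 μL of Combigan at injection and a similar volume of pilocarpine five minutes later, wicking after each. Start about 15 minutes after that, and finish within 90 minutes of injection. Support for the combination is anecdotal, so try it under scopolamine in your dark arena and keep the lowest dose that tracks. Also check exploration in saline mice with and without Combigan, since brimonidine can sedate them.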